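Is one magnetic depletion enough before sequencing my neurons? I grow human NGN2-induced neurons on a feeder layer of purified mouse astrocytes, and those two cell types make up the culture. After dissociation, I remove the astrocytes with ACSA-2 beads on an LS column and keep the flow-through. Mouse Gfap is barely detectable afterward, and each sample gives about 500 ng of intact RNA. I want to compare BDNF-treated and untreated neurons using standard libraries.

Your single depletion is enough. A flow-through becomes misleading when the starting mixture contains cells that the antibodies fail to catch. That can happen with dissociated adult mouse brain, where endothelial cells and oligodendrocytes sometimes slip past the non-neuronal cocktail. Success there varies from lab to lab, so people using tissue should test their own markers and then consider CD31 or anti-O4 beads.

Your dishes contain only neurons and astrocytes. There are no vessels or oligodendrocytes to carry over, and your Gfap result indicates that the one unwanted population is being removed. More beads would add expense and handling with nothing to capture.

Your RNA also comfortably exceeds the roughly 100 ng that standard libraries need, so prepare them as planned. Process treated and untreated cultures side by side, and use independent differentiations as replicates. As with any mixed-species culture, align to a combined human and mouse reference, confirm that the mouse share is small, and run your usual differential expression analysis on the human counts.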